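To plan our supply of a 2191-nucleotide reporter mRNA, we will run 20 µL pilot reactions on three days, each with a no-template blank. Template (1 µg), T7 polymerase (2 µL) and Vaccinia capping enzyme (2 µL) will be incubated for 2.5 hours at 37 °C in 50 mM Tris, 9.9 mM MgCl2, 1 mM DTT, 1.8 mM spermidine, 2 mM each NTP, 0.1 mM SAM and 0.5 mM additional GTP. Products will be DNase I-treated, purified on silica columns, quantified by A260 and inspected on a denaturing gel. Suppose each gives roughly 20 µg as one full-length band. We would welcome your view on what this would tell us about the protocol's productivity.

This result would show that the protocol reproducibly delivers about 1 mg of purified, full-length RNA per mL of reaction, which is a sound working figure for planning your supply.

The yield fits the available substrate. At 2 mM each, 20 µL contains 160 nmol of nucleotides, enough for roughly 50 µg of RNA of balanced composition. Recovering 20 µg therefore represents about 40% of the theoretical maximum, a reasonable return after column losses. It corresponds to roughly 28 pmol of transcript. Commercial high-yield kits give more mainly because they contain several times as much nucleotide.

The measurement is also credible. DNase treatment and silica purification remove the template and nearly all the free nucleotides that would inflate A260, and the blanks would reveal any carryover. A single band on a denaturing gel indicates that the material is predominantly intact transcript, while agreement across three days establishes repeatability.

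The figure describes total RNA, since neither readout measures the capped fraction. Budget about five such reactions, and 5 µg of template, per 100 µg required.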